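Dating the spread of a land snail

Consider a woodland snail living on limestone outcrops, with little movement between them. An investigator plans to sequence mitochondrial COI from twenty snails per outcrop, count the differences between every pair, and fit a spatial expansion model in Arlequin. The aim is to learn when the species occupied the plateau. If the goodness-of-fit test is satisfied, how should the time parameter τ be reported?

A satisfactory test can conceal an entire peak. At one mitochondrial locus in strongly structured grey mouse lemurs with two nonzero peaks, this model passes while fitting only one. Its τ follows each site's dominant peak, so dates differ severalfold. Whether snails behave similarly is not established.

Therefore, graph observed and fitted distributions together for each polymorphic outcrop and the pooled plateau. Where a recurring nonzero peak is missed, describe both and check the plausibility of successive expansions by simulation before interpreting τ. Where all recurring peaks are reproduced, report τ in the customary way.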